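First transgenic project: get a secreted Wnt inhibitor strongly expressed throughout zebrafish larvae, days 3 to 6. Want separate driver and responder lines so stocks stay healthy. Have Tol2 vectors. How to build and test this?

I'd use a doxycycline-inducible Tet-On pair driving dkk1b. You need control of timing, because a ubiquitous Gal4 or QF driver would inhibit Wnt early in your crosses, disrupting development well before day 3. Separate stocks also won't protect you from the driver itself: ubiquitous Gal4-VPR injected with Tol2 can kill nearly all embryos, apparently through Gal4's DNA-binding domain. QF-VPR is much better tolerated, though still toxic at high doses, so if you prefer that system, pair heat-inducible hsp70l:QF-VPR with QUAS:dkk1b.

For Tet-On, build ubi:rtTA as the driver, with a green heart marker, and TRE:dkk1b-2A-mCherry as the responder, with an eye marker. Use a tight TRE version and keep Dkk1b first, with its own signal peptide. Dkk1b blocks canonical signalling through LRP5/6, so consider an sFRP if you also want to affect noncanonical Wnts.

Inject about 25 pg plasmid with 25 pg Tol2 mRNA at the one-cell stage. First coinject both constructs at half dose each and confirm that doxycycline induces mCherry. Also check that mRNA from your dkk1b cassette gives enlarged heads and short tails. Then inject each construct separately, check health through day 5, raise about 50 marker-positive fish apiece and outcross at three months. Keep three independent lines of each, since strength and leakiness vary with insertion site. Allow eight to ten months to reach F1 test crosses.

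For those crosses, try 5, 15 and 30 µg/ml doxycycline from about 60 hpf, shielding it from light and refreshing it daily. Include untreated double transgenics to reveal leak and treated single transgenics to reveal drug effects. Check mCherry coverage in sections, and measure axin2 by qPCR or use a TCF reporter on days 3, 4 and 6. Keep the pair with the strongest suppression and normal uninduced larvae, and recheck each generation for silencing. Day 6 usually needs animal protocol cover.

Meanwhile, request the established hsp70l:dkk1b-GFP line as your positive control and fallback. An hour at 38°C once or twice daily gives strong, widespread pulses, and stocks stay healthy at normal temperature. If pulses are enough, it could save you building anything.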